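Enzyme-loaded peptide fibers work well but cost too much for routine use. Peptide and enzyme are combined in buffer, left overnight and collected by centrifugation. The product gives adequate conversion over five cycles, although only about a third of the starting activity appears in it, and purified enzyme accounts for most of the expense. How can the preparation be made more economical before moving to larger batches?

Find the missing two thirds of the activity first, since enzyme drives the cost. Assay the supernatant, washes and resuspended fibers from one small batch, alongside free enzyme held overnight. Check enzyme distribution by SDS-PAGE, because peptide can interfere with protein assays.

1. If the supernatant is active, capture is poor, which is the first thing I'd suspect. Try two to four times more peptide per unit of enzyme, lower the salt, or adjust pH to favor opposite charges. Spin harder if fine fibers remain suspended, and reuse the supernatant in the next batch with an enzyme top-up.
2. If enzyme is in the fibers but shows little activity, crowding or slow diffusion may be responsible. Try half and a quarter of the loading, or disperse the pellet gently.
3. Unassembled peptide can also inhibit some enzymes that tolerate the finished structures. Check yours with freshly dissolved peptide and with the same amount of washed fibers. If fresh peptide inhibits more, assemble the fibers first, pellet them, discard the supernatant to remove monomer, and then add enzyme in fresh buffer. Confirm that it stays bound over five cycles.
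4. If the free enzyme also loses activity, shorten the incubation to two to four hours or work at 4 °C, checking that fibers still form.

Next, test a cheaper enzyme grade or an ammonium sulfate fraction, desalted first and checked for side reactions. Also run beyond five cycles if conversion holds, since ten useful cycles would halve the catalyst cost per run.

Compare the options by total cost per amount of product, and confirm the winner at an intermediate scale, where mixing and fiber recovery may change.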